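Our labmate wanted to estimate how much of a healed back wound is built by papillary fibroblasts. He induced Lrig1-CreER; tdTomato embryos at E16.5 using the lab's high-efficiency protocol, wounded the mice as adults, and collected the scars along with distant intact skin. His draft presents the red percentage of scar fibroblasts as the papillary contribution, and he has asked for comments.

That percentage cannot be credited to papillary dermis alone, because deeper cells were probably red before the injury. Unlike sparse induction, which favours arrector pili and dermal papilla, an efficient pulse also marks numerous sheath cells, some reticular fibroblasts and rare Sca1+ cells in dermal fat. Any of these might supply the scar. He should use the intact skin to determine red PDGFRα+ cells over total PDGFRα+ cells in each compartment, show that baseline beside the wound data, and rename his estimate the contribution of Lrig1-traced cells.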